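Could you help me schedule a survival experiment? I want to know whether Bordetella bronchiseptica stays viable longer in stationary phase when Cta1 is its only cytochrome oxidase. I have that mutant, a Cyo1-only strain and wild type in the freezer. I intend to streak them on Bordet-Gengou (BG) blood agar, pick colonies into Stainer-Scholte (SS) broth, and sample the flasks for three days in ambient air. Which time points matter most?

Concentrate on samples after 30 hours, but first add a passage on SS agar. Cta1-only colonies taken straight from BG fail to grow in SS broth, leaving you no stationary phase to study. Coming from SS agar, they grow much like wild type. The reason is unknown and the evidence is qualitative, so check your stock by starting a tube from each agar.

Streak the Cta1-only strain on BG at 37°C for 72 hours, starting wild type a day later, and check hemolysis. Restreak all three strains on SS containing 1.5% agar and your usual supplement, so that their histories match. Inspect daily, budgeting two to three days. Grow at least three single-colony starters per strain in SS broth, shaking at 37°C, then dilute to an OD600 of 0.1.

Take baseline samples as growth levels off, around 12 to 18 hours, and continue through day three. Count colonies on SS agar each time, because turbidity barely changes as these cells die. Expect viability to fall more slowly than wild type with only Cta1 and faster with only Cyo1.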